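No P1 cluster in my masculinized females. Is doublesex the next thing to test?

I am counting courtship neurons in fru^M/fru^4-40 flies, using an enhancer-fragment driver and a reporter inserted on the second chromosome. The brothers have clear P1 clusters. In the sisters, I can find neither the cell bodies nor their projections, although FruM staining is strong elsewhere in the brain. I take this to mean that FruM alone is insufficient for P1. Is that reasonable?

A rushed verdict of insufficiency can blame doublesex for a shortfall caused by the second fru allele. That risk arises in fru^M/+ females, where Tk-GAL4 neurons are incompletely specified even though one fru^M copy suffices over the deficiency. Your females already carry fru^4-40, however, and your labeling tools lie outside the locus. Their brothers also show that this genotype permits P1 labeling. Your reading stands, and it fits the known dependence of P1 on dsx. Report the counts with full genotypes and proceed to the doublesex experiment.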